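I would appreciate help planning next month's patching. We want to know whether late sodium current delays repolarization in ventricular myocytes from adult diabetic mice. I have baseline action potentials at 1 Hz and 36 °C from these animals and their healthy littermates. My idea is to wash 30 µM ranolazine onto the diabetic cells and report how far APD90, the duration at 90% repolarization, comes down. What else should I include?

Make 10 µM eleclazine your main test, because ranolazine will probably send APD90 up. At 30 µM it inhibits late sodium current yet prolongs mouse action potentials, presumably through other channels. This happens even though its familiar off-target, IKr, is negligible in mice, so a failed rescue would not rule out your hypothesis.

1. Treat both diabetic and littermate cells. Eleclazine is more selective and should shorten healthy cells too, so shortening alone does not demonstrate a diabetic excess of current.
2. Express each response as 100 × (treated APD90 − baseline APD90)/baseline APD90, and examine APD90 − APD25 for late effects.
3. Run vehicle recordings of equal length.
4. Verify block at the same concentration. Pulse from −120 to −20 mV for one second every ten seconds, subtract the trace with external sodium replaced by N-methyl-D-glucamine, and divide the 350–800 ms integral by capacitance. Compare the groups' predrug values to look for excess current.

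These expectations rest on sparse evidence, so run a pilot before fixing animal numbers.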